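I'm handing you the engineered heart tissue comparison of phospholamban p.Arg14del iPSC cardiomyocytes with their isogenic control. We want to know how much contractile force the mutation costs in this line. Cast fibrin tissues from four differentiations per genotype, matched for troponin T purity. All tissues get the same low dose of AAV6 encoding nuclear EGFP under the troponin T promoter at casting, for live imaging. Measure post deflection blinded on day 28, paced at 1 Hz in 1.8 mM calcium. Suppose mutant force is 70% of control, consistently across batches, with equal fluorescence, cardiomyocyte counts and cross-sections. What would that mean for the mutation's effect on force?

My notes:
Seventy percent of control would ordinarily mean that the mutation costs about 30% of force. Before I write that down, I want to see whether anything else in this setup could produce a reproducible gap of that size.

The virus is the one added ingredient. Arg14del cells may handle protein stress poorly, so an identical EGFP load could conceivably hurt them more than controls. But the dose is low, the reporter is sent to the nucleus, away from the sarcoplasmic reticulum and myofilaments, and fluorescence is equal. Equal cardiomyocyte counts also argue against selective killing. I would need a large, mutant-specific functional toxicity from a mild exposure, and nothing here points to one. That doesn't justify casting an extra virus-free arm.

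Could I simply be measuring less muscle? Purity is matched going in, and counts and cross-sections agree, so the deficit holds per cell and per area. Its consistency across four differentiations makes a bad batch unlikely, and blinding covers my reading of the posts. Poorer myofibril organization or maturation remains possible, but in an isogenic pair that would most plausibly be part of how the mutation lowers force.

Then there are the recording conditions. Phospholamban regulates SERCA, so beating rate and calcium supply both matter. Pacing at 1 Hz removes rate as a difference between groups. Calcium at 1.8 mM may sit near the top of these tissues' response, and the gap could change at lower calcium or under adrenergic drive. That limits how widely I can apply the number, but the comparison is fair. Likewise, the question concerns this line, so I needn't establish what happens in other carriers.

I'll take the result at face value: p.Arg14del reduces contractile force by about 30% in this line at day 28, at 1 Hz and 1.8 mM calcium, through weaker contraction of the same amount of muscle. I'm confident in that reading, with the spread between differentiations setting its precision, and I'll run the comparison as handed over.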